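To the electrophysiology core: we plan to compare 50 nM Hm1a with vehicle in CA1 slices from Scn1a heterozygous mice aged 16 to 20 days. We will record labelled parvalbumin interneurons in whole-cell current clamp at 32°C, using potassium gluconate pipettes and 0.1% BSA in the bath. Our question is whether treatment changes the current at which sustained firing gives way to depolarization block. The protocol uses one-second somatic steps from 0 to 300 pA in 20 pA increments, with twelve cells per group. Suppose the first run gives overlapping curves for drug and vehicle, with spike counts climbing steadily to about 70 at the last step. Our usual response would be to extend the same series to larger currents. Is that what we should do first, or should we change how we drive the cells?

Your spike counts are still climbing at 300 pA, so neither group has reached the transition you want to measure. The overlap therefore says little about block. What I need to decide is whether larger steps are likely to get you there, or whether something makes them the wrong stimulus.

Could these cells simply resist block? Parvalbumin interneurons can typically fire well above 70 Hz at this temperature and often need several hundred more picoamps to fail, so your result looks like the middle of an ordinary input-output curve. Reduced Nav1.1 at this age should, if anything, bring block within easier reach. Could the toxin be failing to act? Peptide loss is possible, but you already have BSA to limit adsorption, and a drug that slows Nav1.1 inactivation may make little difference while sodium channel reserve is adequate. Overlap at modest drive is no reason to troubleshoot delivery yet.

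Would another stimulus answer you better? Ramps mix current amplitude with time spent inactivating, and brief pulse trains allow recovery between pulses. Synaptic or dynamic clamp drive would be more physiological, but would change the quantity being measured. One-second steps directly test the current at which sustained firing fails. Larger currents do increase the voltage error across the pipette, but that does not alter the current delivered, and routine bridge balance handles it.

So yes, I would extend the same series first, in both groups, until each cell clearly stops firing partway through a step while remaining depolarized, and compare the currents at which that happens. I am confident this is the right next experiment, though the curves so far cannot tell you whether Hm1a will shift that point.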